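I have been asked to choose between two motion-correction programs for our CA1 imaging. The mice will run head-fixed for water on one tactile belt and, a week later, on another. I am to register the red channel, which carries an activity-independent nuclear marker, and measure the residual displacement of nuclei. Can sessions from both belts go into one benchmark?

Belt order would matter if I were scoring place fields. In some hands, CA1 fields follow the reward more on a second belt, even after equal training. Labs differ on that, so I would check our rig and keep the belts apart.

But my score comes from nuclei in a structural channel. Whether a cell fires at a texture or near the water does not change that label, and both programs will receive identical frames. I will pool the sessions, compare the programs movie by movie, and take the one that leaves less displacement.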